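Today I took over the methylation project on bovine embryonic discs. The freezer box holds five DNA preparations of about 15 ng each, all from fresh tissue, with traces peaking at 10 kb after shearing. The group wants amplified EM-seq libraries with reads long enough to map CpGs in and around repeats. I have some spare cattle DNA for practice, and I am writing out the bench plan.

These reads arise when adapter-ligated DNA is protected, melted, deaminated and copied from end to end. A single break removes a strand from that process. At 10 kb I have many places for a break and, at 15 ng, few strands to spare. Melting at the customary 85 °C in 20% formamide probably costs me templates, and deeper sequencing would just reread what remains.

I will let formamide do more of the melting. My cleaned, TET2/BGT-protected DNA goes into 6.6 µL, with the whole eluate concentrated if necessary. Adding 13.4 µL formamide brings it to about 67%. It gets 10 minutes at 80 °C, then goes straight onto ice. APOBEC copes with this formamide once diluted into the 100 µL reaction, so I need no cleanup beforehand. Purification, KOD One amplification and 0.85 volumes of ProNex beads follow deamination.

I expect higher yield, but support for greater complexity is thinner. I will run the practice DNA both ways with equal cycles, checking spike-in conversion and comparing duplicates and CpG coverage at the same depth.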